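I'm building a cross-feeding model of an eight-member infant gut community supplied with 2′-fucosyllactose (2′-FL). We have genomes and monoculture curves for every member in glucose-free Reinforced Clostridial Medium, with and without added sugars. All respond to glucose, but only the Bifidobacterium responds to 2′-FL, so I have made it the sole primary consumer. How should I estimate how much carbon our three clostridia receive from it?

First establish whether those clostridia can take 2′-FL directly. Your medium can conceal that ability despite good growth on glucose, and the model would then attribute direct consumption to cross-feeding.

1. Grow each apparent non-user for 48 hours in your current base and in yeast-Casitone medium (YCFA without fatty acids), using 1% 2′-FL. Give each medium no-sugar, glucose and uninoculated controls, and include your Bifidobacterium.
2. Within each medium, subtract the no-sugar curve area from the 2′-FL area and compare the difference with replicate scatter.
3. Separate supernatants by thin-layer chromatography beside 2′-FL, lactose and fucose standards. Accumulation of both products indicates cleavage only.
4. Measure acetate and butyrate against the no-sugar cultures.
5. For persistent negatives carrying a GH95 fucosidase, look for a signal peptide and a fucosyllactose transporter, including its binding protein. Either makes another medium worth trying.

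Allow direct consumption wherever substrate loss accompanies extra growth or fermentation, then fit the transfers. Evidence for this medium effect is narrow, so measure rates in the medium your community actually uses.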